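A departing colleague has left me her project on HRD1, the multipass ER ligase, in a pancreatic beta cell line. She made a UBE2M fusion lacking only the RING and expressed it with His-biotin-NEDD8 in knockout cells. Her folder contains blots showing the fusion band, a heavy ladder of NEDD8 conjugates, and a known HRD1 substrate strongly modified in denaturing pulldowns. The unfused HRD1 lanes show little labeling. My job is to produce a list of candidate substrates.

I'll scale up the construct she already made. A fusion that keeps a ligase's membrane region sometimes expresses without transferring much NEDD8, and if I had only an expression band, I would be cloning short cytosolic fragments to compare with it. Her blots already show both things I would select for: overall conjugation above baseline and modification of a known substrate. This fusion is active, so rebuilding it would cost time and might lose contacts made within the membrane.

I'll grow replicate cultures under her conditions, with unfused HRD1 and unfused UBE2M as controls. Denatured lysates will go over nickel resin and then streptavidin before mass spectrometry. I'll rank proteins by enrichment over the controls and look for established HRD1 partners as a check on the run.

The resulting names will still be candidates, since binding partners can be tagged too. For the best ones, I'll use intact HRD1 to test endogenous co-immunoprecipitation, direct binding where feasible, and whether ubiquitination follows changes in ligase level.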